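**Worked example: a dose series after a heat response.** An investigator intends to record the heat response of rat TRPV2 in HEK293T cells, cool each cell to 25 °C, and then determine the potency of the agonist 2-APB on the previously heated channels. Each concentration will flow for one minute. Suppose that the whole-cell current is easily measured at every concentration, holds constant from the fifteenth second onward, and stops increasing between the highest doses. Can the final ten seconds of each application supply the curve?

The telling detail is that every current, including the smallest, is flat for the last 45 seconds of its application. A concentration-response curve needs settled responses, and these have settled well before they are read.

The same channel and cells behave differently with the cannabinoid C16. Previous heating greatly increases its currents, but at 25 °C they continue to grow after several minutes, so a one-minute reading understates the final response. For that compound, one heat ramp to about 60 °C is followed by recording at 42 °C. The purpose of the warm recording is to obtain measurable plateaus, which this investigator would already have.

The ordinary analysis therefore applies. Average the final ten seconds at a fixed voltage, and subtract the baseline taken after cooling. Fit I = Imax/[1 + (EC50/c)ⁿ], in which c is concentration, Imax is maximal current, EC50 is the half-maximal concentration and n is the Hill coefficient. Keep the one-minute applications, and report the EC50 for previously heated channels at 25 °C.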